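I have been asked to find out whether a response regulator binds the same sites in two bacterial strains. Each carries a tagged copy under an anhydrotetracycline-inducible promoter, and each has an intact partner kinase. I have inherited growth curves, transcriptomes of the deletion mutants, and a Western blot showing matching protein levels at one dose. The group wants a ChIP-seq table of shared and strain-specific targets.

The matching blot doesn't make the lists comparable. The phosphorylated fraction can differ about fivefold despite working kinases, and either strain could lose sites from its list. With less phosphorylation, some regulators lose binding altogether, while others weaken at promoters but gain peaks elsewhere. I therefore can't read activity from peak counts. I need both strains at two doses, with phosphorylation measured.

First, I'll find a low dose that restores regulation and add one about fourfold higher, perhaps 50 and 200 ng/ml, confirming by Western that protein rises. The high dose may recover sites in a weakly phosphorylated strain while adding background in the other.

Next, I'll run all four conditions on Phos-tag gels beside a heated control. Phospho-aspartate is labile, so my samples stay cold and unboiled. The fraction is shifted / (shifted + unshifted). Multiplying by abundance suggests which strain needs more induction, but isn't a validated normalization.

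Then I'll do replicated ChIP-seq on everything in parallel, including untagged and uninduced controls. I'll require enrichment above four and an irreproducible discovery rate below 0.05 throughout. A site is shared if it passes in each strain at either dose, and I'll also report the doses separately.

I'll compare enrichment site by site, keeping promoters apart from other peaks and rechecking absences at a relaxed cutoff. Widespread weak peaks that grow with induction over identical DNA would suggest a global activity difference. Opposite shifts in the two classes could also reflect phosphorylation. Persistently poor signal may call for another dose.

Even absence at both doses won't prove specificity. I'll see which sites change in a kinase-deficient mutant of the more phosphorylated strain, inspect leftover candidates for missing genes or altered promoters, and check targets against our transcriptomes.

The two-dose evidence is narrow and correlational, and other labs' results are mixed, so that mutant is also my check that this reasoning applies here.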